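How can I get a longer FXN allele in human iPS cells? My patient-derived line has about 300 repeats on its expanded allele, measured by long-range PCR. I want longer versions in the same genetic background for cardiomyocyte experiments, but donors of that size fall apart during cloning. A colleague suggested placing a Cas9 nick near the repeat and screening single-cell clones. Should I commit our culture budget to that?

Nicking is the natural pick for protecting flanks, but success at C9orf72 does not predict success at FXN, where it may give no gains. In mouse ES cells, one adjacent wild-type Cas9 cut lengthens a few percent of FXN clones and leaves most unchanged. Evidence is sparse, labs differ, and human cells may too. Pilot wild-type ribonucleoprotein against nickase, targeting about 15 bp from the tract, with untreated controls. Screen at least 100 clones per enzyme by spanning PCR, confirm gains and flanks with long reads, and scale up whichever works.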